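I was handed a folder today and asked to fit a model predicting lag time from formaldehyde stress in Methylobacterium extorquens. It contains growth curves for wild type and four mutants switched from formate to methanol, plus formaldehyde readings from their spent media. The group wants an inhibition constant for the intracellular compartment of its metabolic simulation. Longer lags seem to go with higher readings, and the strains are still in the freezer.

That constant needs the concentration inside the cells, and I only have what came out. A leaky mutant could release several times the wild-type amount and lag while staying viable and normal internally. I could get an excellent fit for inhibition that never happens. I need new measurements first.

I'll start all five strains around OD600 0.2, because stalled cultures won't make biomass for me. Lanthanides can cut internal peaks about threefold, so everyone gets the same medium batch. I'll take a little over 5 mL every two to three hours across the lag, starting early because the inside can peak first. Each sample gets an OD reading and colony counts.

I'll spin 5 mL straight away at 16,000 × g and save every drop of supernatant for Nash and formate assays. The pellet goes into 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. I must record that volume and pilot it so that wild type clears the blank. Then come five one-minute bursts of bead-beating, two minutes on ice after each, and a clearing spin.

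For triplicate wells, I'll mix 50 µL lysate with 50 µL of 34 mM Purpald in NaOH, wait 20 minutes, and add a constant volume of 33 mM sodium periodate. I'll read at 550 nm with fresh standards spanning 0.1–100 µM.

My model input is lysate concentration × resuspension volume ÷ (cell number × mean cell volume from microscopy). Wild type growing exponentially on methanol should give roughly 0.5–0.6 mM, though I expect a transient spike after switching. I'll also check recovery from spiked lysate and estimate carryover as leftover medium volume × its concentration.

Mutants with excess inside and falling counts can inform the inhibition term. Those with normal pools, steady counts and high external formaldehyde and formate suggest a carbon loss term. That distinction rests on correlations in few mutants, so the constant stays provisional. It will also average periplasm with cytoplasm, and I won't use it to predict responses to added formaldehyde.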